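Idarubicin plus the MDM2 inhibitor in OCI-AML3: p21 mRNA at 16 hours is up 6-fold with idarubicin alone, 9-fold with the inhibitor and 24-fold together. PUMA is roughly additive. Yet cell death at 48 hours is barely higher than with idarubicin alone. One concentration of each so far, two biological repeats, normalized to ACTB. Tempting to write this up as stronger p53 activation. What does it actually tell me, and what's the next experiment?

It shows more p21 transcript without much extra killing. Stronger p53 activation is plausible, but p21-driven arrest could be protecting the cells, or idarubicin killing may already be near its ceiling. One dose pair and two repeats can't establish synergy.

1. Start with a 5 by 5 dose matrix around each IC50, in three biological repeats. Measure annexin V and absolute viable counts at 48 and 72 hours.
2. Blot p53, p21, PUMA and cleaved PARP at 6, 16 and 24 hours, with EdU labelling for arrest. Add a second qPCR reference gene.
3. If arrest dominates, compare simultaneous dosing with idarubicin given 24 hours earlier, then test whether p21 knockdown increases killing.
4. Anthracyclines evict histones, which may induce p21 without p53, though not in every system. Before claiming stronger activation, repeat the qPCR in matched TP53 knockouts, with etoposide as a DNA damage control.

If PUMA protein rises without death, try an MCL1 inhibitor to test for a mitochondrial block.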